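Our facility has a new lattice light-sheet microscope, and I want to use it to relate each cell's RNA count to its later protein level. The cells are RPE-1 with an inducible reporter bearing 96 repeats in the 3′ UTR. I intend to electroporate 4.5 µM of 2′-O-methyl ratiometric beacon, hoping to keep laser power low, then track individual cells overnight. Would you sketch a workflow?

Begin with a dosing pilot, since gentle illumination does nothing to protect cells from the probe itself. Heavy loading with these beacons can drive up transcript and protein abundance, depending on the line. Your RNA-to-protein relationship could then partly reflect how much beacon each cell received.

First, try concentrations between 0.05 and 5 µM under your usual induction. After five hours, fix and stain the coding region by single-molecule FISH. Segment both channels independently in 3D, pair the spots, and divide the pairs by each channel's total. Note where the share of FISH spots recovered stops climbing.

Second, ask whether expression has moved, which pairing cannot answer because both stains sample one RNA population. Run RT-qPCR and protein flow cytometry at your readout times and 24 hours, with mock-electroporated cells as the baseline.

Work at the bottom of the plateau, provided expression is unchanged there. Around 0.4-0.8 µM is a reasonable first guess, though it needs confirming in RPE-1. Acquire RNA volumes between half an hour and five hours, and follow only protein overnight.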